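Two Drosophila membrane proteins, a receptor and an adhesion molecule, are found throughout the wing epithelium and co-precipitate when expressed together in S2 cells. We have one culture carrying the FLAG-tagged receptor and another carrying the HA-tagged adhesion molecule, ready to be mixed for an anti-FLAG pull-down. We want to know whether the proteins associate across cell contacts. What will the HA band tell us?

An HA band requires a receptor capable of capturing its neighbour's protein. That capability may depend on adhesion molecules in the receptor's own membrane. Receptor-only cells would then give a false negative in every repeat.

It follows that you should also mix cells expressing receptor plus Myc-tagged adhesion molecule with the HA cells. Precipitate FLAG and measure HA divided by recovered receptor, since only neighbours supply HA. This ratio must exceed those from empty-vector neighbours and from separately grown cultures pooled after lysis. A mix lacking receptor must be clean.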